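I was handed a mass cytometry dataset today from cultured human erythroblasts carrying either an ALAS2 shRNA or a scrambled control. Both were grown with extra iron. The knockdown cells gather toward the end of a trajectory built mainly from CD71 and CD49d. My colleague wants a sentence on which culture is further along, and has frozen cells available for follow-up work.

I can't rank them yet. With heme scarce and iron accumulating, both markers can drop in immature cells, so CD49d is no second witness, and the trajectory inherits any shared bias. For now I'll write that both are lower but may not track maturation here.

I'll request fresh cultures for May-Grünwald-Giemsa cytospins, scored blind on nuclear condensation and size. Those will set the direction, which I'll check by restaging after rescue with 1 mm-free medium supplement, namely 1 mM 5-aminolevulinic acid. If the knockdown lags, our stage control will be scrambled cells harvested earlier, chosen by morphology.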